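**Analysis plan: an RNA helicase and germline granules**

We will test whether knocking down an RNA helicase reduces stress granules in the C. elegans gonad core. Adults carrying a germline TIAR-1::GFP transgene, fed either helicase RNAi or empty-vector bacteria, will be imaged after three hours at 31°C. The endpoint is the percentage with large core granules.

Most people would grow this strain at 24°C to keep the transgene bright. That nearly eliminates large core granules even in controls, hiding any knockdown effect, while oocyte granules and heat-shock reporters look normal. We will therefore raise both groups at 20°C from hatching, switching to CGH-1 staining if fluorescence fades. We will compare groups only when roughly 85% or more of heated empty-vector animals have large core granules. Because evidence for this temperature effect is limited, an extra empty-vector plate reared at 24°C will check it locally.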